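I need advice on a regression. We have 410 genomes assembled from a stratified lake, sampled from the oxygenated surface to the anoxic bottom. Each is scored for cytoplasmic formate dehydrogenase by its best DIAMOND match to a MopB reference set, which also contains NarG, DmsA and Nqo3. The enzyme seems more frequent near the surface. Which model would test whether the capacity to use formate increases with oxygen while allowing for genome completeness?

A regression on those scores could present the distribution of complex I as a trend in formate use. Its Nqo3/NuoG subunit resembles formate dehydrogenase closely enough to be assigned to it even when Nqo3 references are available. Complex I is common in aerobes, so the error could follow your oxygen gradient, and adjusting for completeness would not remove it.

Rebuild the response variable first. Recover full genes from the contigs and translate through selenocysteine codons. Align all candidates, including the best scorers, with characterized proteins from both families. Find the molybdenum or tungsten ligand using an enzyme of known structure, keeping it distinct from the iron-sulfur cysteines. Accept only cysteine or selenocysteine at that position. Reject clear alignments lacking both, and list fragments or uncertain alignments as unresolved. Check these decisions against a tree and look for flanking nuo genes.

Score a genome as positive only if it has an accepted sequence, and report the rejected fraction at each depth. Then fit a logistic regression on oxygen and completeness, allowing for relatedness, with and without unresolved candidates. Any surviving trend concerns genetic potential.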